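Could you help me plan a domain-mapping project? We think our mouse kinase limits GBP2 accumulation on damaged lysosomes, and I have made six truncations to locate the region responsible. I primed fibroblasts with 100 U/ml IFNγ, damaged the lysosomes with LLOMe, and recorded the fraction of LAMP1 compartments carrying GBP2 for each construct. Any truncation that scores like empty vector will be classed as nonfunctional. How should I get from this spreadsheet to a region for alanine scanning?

Hold off on ordering mutants, because a working truncation could score like empty vector here. At 100 U/ml, GBP2 and its partners may be plentiful enough to overwhelm it. A lysosome can also lose most of its GBP2 and remain positive. You could end up scanning the wrong region, however many replicates you count.

1. Find the sensitive doses first. Give vector cells 0, 0.1, 0.3, 1, 3, 30 and 100 U/ml for 24 hours, keeping LLOMe treatment constant. Measure total GBP2 and lysosomal loading.
2. Take the lowest dose with dependable signal, another on the rising slope, and your usual 100 U/ml.
3. At each, run full-length kinase, a catalytically dead version, vector and the truncations. Confirm that the constructs are expressed and GBP2 levels are similar.
4. Choose lysosomes without viewing the GBP2 channel, using LAMP1 and a damage marker. Measure background-subtracted GBP2 intensity at one unsaturated exposure, starting with 20–40 per condition per experiment. Plot the distributions beside your fractions.
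5. For every dose and experiment, compute reduction = 1 − (mean construct intensity / mean vector intensity). Derive confidence intervals from independent experiments.
6. Test GBP2 phosphorylation directly, validating any phosphospecific antibody in GBP2-deficient cells. Modification can show up where loading appears untouched. Include a known partial inhibitor of loading if you have one.

Map at a dose where full-length kinase clearly separates from the dead version, and scan the region whose removal abolishes that reduction. If the separation fades as IFNγ rises, that supports masking. If their intensities match throughout the responsive range, you probably have no loading phenotype to map.

Support for this dose effect comes from a single kinase on a different compartment, and target excess is an unproven explanation. Your first three steps will show whether it applies to lysosomes.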